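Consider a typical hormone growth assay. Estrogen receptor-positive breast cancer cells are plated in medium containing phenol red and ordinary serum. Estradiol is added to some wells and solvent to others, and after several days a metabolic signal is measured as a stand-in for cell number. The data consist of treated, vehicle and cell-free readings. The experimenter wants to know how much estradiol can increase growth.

Start with what a well contains. Medium with 10% serum supplies roughly 7 pM estradiol, and phenol red adds little activity, so saturation cannot be assumed. The cells also secrete unidentified factors that encourage growth while reducing their response to hormone.

If secretion is steady and breakdown slow, the concentration of those factors scales roughly as cell number × time since the last change ÷ volume. Suppression should therefore deepen as the assay proceeds. Estradiol dose does nothing to lower that concentration, so redosing cannot clear it. Topping up only dilutes it modestly. Removing the medium resets it to nearly zero, and having fewer cells slows its return.

The procedure follows from this. Seed around 10,000 cells/mL and allow attachment overnight. Withdraw all the medium, supply fresh medium premixed with 1 nM estradiol or solvent, and repeat at 24-hour intervals. Calculate (treated − blank)/(vehicle − blank) using equally handled controls, because replacement tends to slow their growth.

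Experimental support is narrow, so pilot changed and unchanged wells at two densities and two time points, checking against cell counts.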